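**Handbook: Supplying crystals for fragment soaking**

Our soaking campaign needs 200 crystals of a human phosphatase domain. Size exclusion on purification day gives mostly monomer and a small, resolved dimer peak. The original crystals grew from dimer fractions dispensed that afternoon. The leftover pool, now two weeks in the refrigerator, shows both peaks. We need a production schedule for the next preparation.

Schedule ageing first and the final separation on tray day, because stored dimer reverts and may stop crystallizing.

1. Hold half the preparation at 4 °C and several mg/mL, since dimer may become dominant within days. Separate and use the rest now.
2. Measure dimer area over combined peak area daily for at least three days, because gains are not guaranteed.
3. Fractionate at the plateau, or earlier if protein deteriorates, keeping the species apart because only one may crystallize.
4. Set trays and flash-freeze leftovers immediately, before the mixture returns.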